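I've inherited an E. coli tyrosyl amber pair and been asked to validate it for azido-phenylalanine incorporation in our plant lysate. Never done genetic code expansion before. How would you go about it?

I'd first test how much an amber reporter depends on each component, then confirm the incorporated residue by click labeling and mass spectrometry.

Sequence the plasmids before starting, since you need an azido-phenylalanine variant of the synthetase, and check how the tRNA is supplied. Use GFP with an amber codon at a permissive site, such as position 151 of superfolder GFP, a C-terminal purification tag and a different final stop codon.

Set up triplicate 25 to 50 µL reactions under your usual conditions, typically overnight at 25 °C with shaking for BY-2 lysate. Start with 1 mM analogue, titrating purified synthetase over roughly 0.5 to 5 µM and then the tRNA or its template. Omit analogue, synthetase and tRNA in turn, and run wild-type GFP with and without the additions to reveal inhibition. I'd be happy initially with 20% of wild-type yield and tenfold over the no-analogue control, provided the signal also reproducibly exceeds the no-synthetase control. BY-2 lysate can give analogue-dependent signal without added synthetase, probably because host enzymes charge the tRNA, so even a dead prep could otherwise pass. If adding enzyme makes no difference, it may be inactive or masked, so retitrate with less analogue or tRNA. Low yield often means limiting tRNA, while high no-analogue background suggests tyrosine charging, so try less synthetase.

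Next, purify the product, label it with a DBCO dye and look for a fluorescent gel band, using denatured wild type as the negative control. Intact mass should be 25 Da above the tyrosine version. A peak 26 Da below that expected mass indicates reduction to the amine, so minimize DTT and TCEP, and protect samples from light. Neither test shows which enzyme charged the tRNA.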